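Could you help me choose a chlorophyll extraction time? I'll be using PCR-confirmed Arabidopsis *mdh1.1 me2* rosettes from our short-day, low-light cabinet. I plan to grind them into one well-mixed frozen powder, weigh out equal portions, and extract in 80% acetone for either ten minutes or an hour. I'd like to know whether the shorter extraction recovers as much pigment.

Your design is fine. Separate *mdh1.1* lines can differ by a duplication that insertion PCR overlooks, so blaming a gene for pigment differences between lines would require structural checks and another allele. Your portions all come from one powder, however, so both treatments contain the same genetic material.

Assign several portions at random to each time, keep them cold and dark, centrifuge, and read absorbance against a solvent blank. Compare chlorophyll per unit mass. If the shorter extraction matches the longer within the precision you need, adopt ten minutes.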